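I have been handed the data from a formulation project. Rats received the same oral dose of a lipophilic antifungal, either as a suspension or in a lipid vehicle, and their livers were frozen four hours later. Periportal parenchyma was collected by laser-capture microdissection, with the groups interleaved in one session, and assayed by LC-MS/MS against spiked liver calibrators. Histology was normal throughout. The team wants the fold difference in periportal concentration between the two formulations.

Do I need anything beyond these measurements? Microdissection can under-measure a lipophilic drug, and spiked calibrators would not tell me, because they never go through sectioning or dissection. That distorts a comparison when different tissues give up different fractions of their drug. If I were comparing lesions with surrounding liver, I would want homogenates of each from the same rats.

Here, though, every sample is normal periportal liver, handled in the same way. Whatever fraction f is recovered applies to both groups, so the measured ratio is (f × C_lipid) / (f × C_suspension), and f cancels. Interleaving also keeps handling time from favoring either group. The ordinary analysis will answer the question, with no extra tissue or scaling.

I will check that the quality controls passed and the samples fall within the calibration range. Then I will take one log concentration per rat, compare the groups with Welch's t-test, and exponentiate the difference and its 95% confidence limits. I will report that as the fold difference between formulations at four hours.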